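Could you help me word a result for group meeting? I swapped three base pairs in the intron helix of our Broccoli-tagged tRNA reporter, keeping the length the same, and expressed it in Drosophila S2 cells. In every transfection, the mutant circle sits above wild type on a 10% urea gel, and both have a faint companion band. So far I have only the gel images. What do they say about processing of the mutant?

Small RNA circles can stay partly folded in urea, so their mobility need not reflect length alone. For now, say, "The mutant migrates more slowly, and the cause is undetermined." Leave out even "consistent with altered cleavage," and do not assign the companion bands to alternative sites.

Next, excise each band, reverse transcribe, amplify with divergent primers, and sequence. Align the junctions to their respective precursors, looking for gained exon bases or missing intron bases. If they match, report no detected splice-site change, with conformation or modification as the leading, untested explanations.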